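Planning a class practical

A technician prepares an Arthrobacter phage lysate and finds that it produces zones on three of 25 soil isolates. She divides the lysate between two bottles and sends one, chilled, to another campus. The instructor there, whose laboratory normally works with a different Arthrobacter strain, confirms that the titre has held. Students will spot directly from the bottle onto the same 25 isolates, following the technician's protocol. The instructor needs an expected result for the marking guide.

The expected result is inhibition of the same three isolates, or 12% of the panel. An earlier screen becomes a poor guide when a phage is regrown on another strain, which can change its range severalfold despite an identical genome. Here the students use the very lysate that was screened, so the strain usually kept on their campus has no bearing on the outcome. Enter the technician's pattern in the guide, include a buffer control, and allow for minor disagreement over faint zones.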